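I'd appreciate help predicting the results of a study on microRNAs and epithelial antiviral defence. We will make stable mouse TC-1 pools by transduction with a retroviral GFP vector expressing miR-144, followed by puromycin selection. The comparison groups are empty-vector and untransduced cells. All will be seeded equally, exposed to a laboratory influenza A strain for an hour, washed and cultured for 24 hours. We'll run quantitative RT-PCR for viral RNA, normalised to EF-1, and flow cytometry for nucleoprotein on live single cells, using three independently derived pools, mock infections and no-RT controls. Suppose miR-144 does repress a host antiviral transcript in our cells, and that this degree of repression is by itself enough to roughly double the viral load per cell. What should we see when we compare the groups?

A microRNA guides Argonaute to matching transcripts, reducing their stability and translation. Because your pools express miR-144 stably, the antiviral target will already be repressed when influenza enters, and 24 hours allows ample time for the replication advantage to show.

Transduction and puromycin selection could themselves shift antiviral responses, but the empty-vector pools share both, so any such effect cannot account for a difference between those two groups. Independent pools also average out integration-site effects.

You should therefore see roughly twice as much EF-1-normalised viral RNA in miR-144 cells as in empty-vector cells, which corresponds to a normalised Ct about one cycle lower. Flow cytometry should show brighter nucleoprotein staining among infected cells, approaching twofold if protein tracks RNA. The percentage of positive cells may also rise, although it need not double. Empty-vector and untransduced cells should look similar, mock infections should show only background, and no-RT controls should be negative. The increase should recur across all three pools, with some variation in size.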